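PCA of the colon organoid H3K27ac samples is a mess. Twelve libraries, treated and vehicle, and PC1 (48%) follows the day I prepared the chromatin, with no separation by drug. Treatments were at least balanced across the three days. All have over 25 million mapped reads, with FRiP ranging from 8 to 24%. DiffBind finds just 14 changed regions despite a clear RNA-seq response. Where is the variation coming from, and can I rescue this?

The likeliest source is ChIP efficiency varying between days, through fixation, shearing or leftover Matrigel. Because treatment is balanced, you have a good chance of rescuing it.

- Plot PC1 against FRiP, coloured by day. A strong correlation points to enrichment efficiency. Otherwise, compare fragment sizes, duplication and GC bias, and consider organoid passage or differentiation state.
- Put day in the model, which is the main fix. In DiffBind, store day as Factor and use design = "~Factor + Treatment" in dba.contrast.
- Recount consensus peaks with summits = 500, and compare default normalisation with RLE on reads in peaks, which better absorbs efficiency differences. Be careful if the drug could alter acetylation globally, as with HDAC or p300 inhibitors, because RLE would erase that shift.
- Repeat the PCA after limma's removeBatchEffect on log counts, using corrected values only for plotting. Look for swapped labels, and drop libraries only for independent quality failures.

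Then check whether peaks near your RNA-seq responders move in the expected direction. If they do but few reach significance, add replicates, processing the chromatin together. If they stay flat, acetylation may change little or at another time point. A histone western will reveal a large global shift, which would call for repeating with spike-in chromatin.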